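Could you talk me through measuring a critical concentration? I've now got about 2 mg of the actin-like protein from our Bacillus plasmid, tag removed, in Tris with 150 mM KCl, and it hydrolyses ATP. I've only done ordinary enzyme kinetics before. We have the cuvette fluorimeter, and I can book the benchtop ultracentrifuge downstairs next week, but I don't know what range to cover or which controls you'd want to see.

I'd find the range by light scattering, then measure it by pelleting. The critical concentration is the free subunit concentration at steady state, so you want plateaus rather than initial rates.

Preclear the protein at 100,000 × g for 20 minutes (a hard microfuge spin will do for scouting). Try 0.5, 1, 2, 4, 8 and 16 µM in your buffer with 5 mM MgCl₂ at 25 °C. Set excitation and emission to 350 nm with narrow slits, record a baseline, then add 2 mM neutralized ATP. Plot the plateau increase against concentration and extrapolate the rising portion to zero signal. For a 40 kDa protein, this costs about 0.13 mg in a 100 µL cuvette.

Next week, run eight concentrations bracketing that estimate, in 50 µL triplicates. Incubate to the plateau, spin at 100,000 × g for 20 minutes at 25 °C, and quantify equivalent supernatant and pellet fractions on a Coomassie gel with standards. The supernatant should level off near the critical concentration, matching the pellet plot's x-intercept.

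Include no-nucleotide and ADP controls to reveal aggregation or ATP-independent assembly. If scattering peaks and falls, suspect ATP depletion and add a regenerating system. If you get no signal, go up to 30 µM and try AMP-PNP, which can stabilize dynamic filaments but gives its own critical concentration. Do the spin even if the traces stay flat, since filaments that scatter too weakly to detect may still pellet.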